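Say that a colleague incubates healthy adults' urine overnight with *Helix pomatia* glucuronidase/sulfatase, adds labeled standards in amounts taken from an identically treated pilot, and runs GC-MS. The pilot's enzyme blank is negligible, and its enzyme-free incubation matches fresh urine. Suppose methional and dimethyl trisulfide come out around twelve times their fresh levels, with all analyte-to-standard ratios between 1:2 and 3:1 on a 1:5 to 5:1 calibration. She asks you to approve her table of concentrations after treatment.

A hasty verdict would mistake these high values for a measurement error. Both compounds typically rise ten- to fifteenfold under this treatment, even without an obvious conjugation site. Quantification runs into trouble when treated urine receives spikes sized for fresh urine, which usually pushes the ratios past 5:1. Her spikes came from treated urine, and every ratio lies within calibration. Her table also claims only concentrations after treatment, which is exactly what she measured. Approve it as it stands.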